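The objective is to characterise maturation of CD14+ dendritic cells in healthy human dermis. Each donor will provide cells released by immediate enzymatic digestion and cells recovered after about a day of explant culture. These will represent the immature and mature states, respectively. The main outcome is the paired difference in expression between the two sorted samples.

Both samples will be defined as non-autofluorescent CD14+CD1c+ cells, including CD1c-dim events, with fluorescence-minus-one thresholds set per preparation. Total CD14+ cells are unsuitable because digestion recovers both CD1c− macrophages and CD1c+ dendritic cells, whereas migration yields essentially the latter. The change in composition would be misread as maturation. As findings elsewhere are inconsistent, analysis will proceed once we have verified that CD1c− cells are retained in cultured dermis, are uncommon in the medium, and do not acquire CD1c when cultured alone for 24 hours.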